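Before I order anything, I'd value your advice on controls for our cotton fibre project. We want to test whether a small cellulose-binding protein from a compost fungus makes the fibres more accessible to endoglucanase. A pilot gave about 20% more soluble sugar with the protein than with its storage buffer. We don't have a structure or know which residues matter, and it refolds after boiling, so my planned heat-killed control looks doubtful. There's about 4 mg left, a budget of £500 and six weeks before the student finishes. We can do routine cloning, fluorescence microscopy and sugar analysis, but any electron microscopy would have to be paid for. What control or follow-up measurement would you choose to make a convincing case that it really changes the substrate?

I'd pretreat the cotton, remove the protein, and then measure digestion with fresh endoglucanase. An effect that survives removal is your best affordable evidence of a changed substrate. Skip boiling, and skip mutants, since you have no residues to target.

- Incubate 5 mg portions overnight with protein at the pilot ratio, storage buffer or matched BSA, using four to six replicates. Pilot the washing first and reserve half your protein.
- Strip all samples identically with proteinase K followed by SDS, then wash exhaustively. Keep the fibres wet, because drying can close pores.
- Check removal by boiling spare fibres in sample buffer and running a gel against known protein amounts.
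- Measure sugar at about 1, 4 and 24 hours, with BSA in every digest. Include no-endoglucanase controls and assay the pretreatment liquid to catch contaminating hydrolases.

Also test the protein with endoglucanase on soluble carboxymethylcellulose, where a boost would suggest an effect on the enzyme. If stripping abolishes the benefit on cotton, reversible loosening remains possible.

For independent support, I'd buy Congo red and measure dye uptake and fibre width on coded, stripped samples, with NaOH-swollen cotton as a positive control. Spend the remaining time on an independent repeat. Electron microscopy is poorer value, as drying artefacts can resemble disruption.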